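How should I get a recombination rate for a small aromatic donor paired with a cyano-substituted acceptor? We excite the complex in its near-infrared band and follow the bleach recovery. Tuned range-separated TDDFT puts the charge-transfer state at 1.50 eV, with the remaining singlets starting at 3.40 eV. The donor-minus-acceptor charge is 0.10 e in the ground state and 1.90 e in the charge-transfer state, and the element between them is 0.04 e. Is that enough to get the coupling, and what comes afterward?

It is enough, and ordinary two-state fragment charge difference is the appropriate tool.

The thing to look for first is a charge-transfer state embedded among local excitations, within a few tenths of an electronvolt. In that situation, admixed states distort the off-diagonal charge element, and a wide gap to the ground state magnifies the distortion. The recombination coupling may then be 30 to 100 times too big, although separation couplings seldom change beyond about threefold in either direction. Even fairly pure states can be affected, and a multistate calculation is needed.

Your other singlets begin 1.90 eV above the charge-transfer state, so that source of mixing is absent. This spacing is what decides the matter, as the 1.90 e charge difference alone would not.

Proceed as follows.

1. Insert your values into |V| = |ΔE Δq₁₂|/√[(Δq₁₁ − Δq₂₂)² + 4Δq₁₂²]. The numerator is 1.50 × 0.04 = 0.060, and the denominator is √(3.24 + 0.0064), or about 1.80. The coupling is therefore about 33 meV.
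2. Relax both states and obtain the driving force with state-specific solvation, since linear-response solvation can place the ion pair too high.
3. Determine the solvent and internal reorganization energies, and choose an effective frequency for the high-frequency vibrations.
4. Confirm that weak coupling and localized states are reasonable assumptions, then calculate the Marcus–Levich–Jortner rate.
5. Add any competing decay channels to obtain a lifetime. You excite the charge-transfer band directly, so there is no separate charge separation step to model.

Groups have had varying results on where the pairwise approximation holds, so test the lifetime against your bleach recovery, as you would anyway. If they disagree, revisit the driving force and reorganization energies first, because modest errors in either change an inverted-region rate considerably.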